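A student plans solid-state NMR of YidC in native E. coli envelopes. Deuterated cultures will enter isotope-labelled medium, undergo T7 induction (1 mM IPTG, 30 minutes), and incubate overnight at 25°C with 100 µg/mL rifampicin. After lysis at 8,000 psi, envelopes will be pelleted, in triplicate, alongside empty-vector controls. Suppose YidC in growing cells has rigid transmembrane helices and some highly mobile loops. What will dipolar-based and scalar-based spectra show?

Dipolar transfers, such as cross-polarization, need couplings that survive molecular motion, so they select rigid segments. Scalar transfers, such as INEPT, need long-lived coherences, which in a membrane pellet arise where fast, large motions average those couplings away.

Rifampicin blocks the host RNA polymerase but spares T7 polymerase, concentrating protein labelling in YidC. Lipids and other envelope components can still take up label, but the empty-vector samples will identify those signals.

Could breaking the cells change the dynamics? Lysis removes the membrane potential and cytoplasmic partners, which may alter individual contacts. However, YidC stays in its native, hydrated bilayer, and helix packing and loop flexibility depend mainly on its fold and lipid surroundings. The broad division should persist in an unfrozen sample.

Dipolar spectra will therefore show strong, crowded signals with mainly helical shifts from the transmembrane core, plus other ordered regions such as the folded periplasmic domain. Scalar spectra will show fewer, sharper YidC peaks near random-coil shifts, arising from the highly mobile loops and any flexible termini.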